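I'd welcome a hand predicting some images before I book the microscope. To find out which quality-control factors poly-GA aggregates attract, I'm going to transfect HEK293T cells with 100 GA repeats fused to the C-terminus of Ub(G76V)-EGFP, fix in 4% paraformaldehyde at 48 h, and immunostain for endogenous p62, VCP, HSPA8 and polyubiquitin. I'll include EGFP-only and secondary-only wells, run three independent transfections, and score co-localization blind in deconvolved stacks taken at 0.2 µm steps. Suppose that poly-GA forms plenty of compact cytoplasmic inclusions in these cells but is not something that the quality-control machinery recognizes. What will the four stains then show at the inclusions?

The detail that matters is Ub(G76V). This ubiquitin resists removal by deubiquitinases and acts as a degradation signal, acquiring polyubiquitin chains through the ubiquitin fusion degradation pathway. Poly-GA has no lysines, so even plain EGFP would add possible ubiquitination sites, but your tag goes much further by actively recruiting the machinery you want to study.

For this not to matter, the tag would have to be absent from the inclusions or inaccessible. Yet every green inclusion is packed with it, and chains can be added before the protein aggregates. Even if poly-GA itself is ignored, I would therefore expect strong polyubiquitin staining and strong p62, which binds those chains. VCP will probably be enriched too, because it handles this class of substrate through its ubiquitin-binding cofactors. HSPA8 is the least predictable, as it could stay diffuse or be drawn to misfolded EGFP. Any of these may appear as a rim, since antibodies penetrate compact inclusions poorly.

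The images would thus look much like real recognition of poly-GA. EGFP alone has neither the degradation signal nor inclusions, and secondary-only wells and blind scoring cannot tell you why a protein was recruited.

Before booking, make GA100 with a small lysine-free tag such as HA, and run it alongside GA100-EGFP and Ub(G76V)-EGFP alone. Under your assumption, the HA-tagged inclusions should show no enrichment of the four markers, while your present fusion would still light up.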